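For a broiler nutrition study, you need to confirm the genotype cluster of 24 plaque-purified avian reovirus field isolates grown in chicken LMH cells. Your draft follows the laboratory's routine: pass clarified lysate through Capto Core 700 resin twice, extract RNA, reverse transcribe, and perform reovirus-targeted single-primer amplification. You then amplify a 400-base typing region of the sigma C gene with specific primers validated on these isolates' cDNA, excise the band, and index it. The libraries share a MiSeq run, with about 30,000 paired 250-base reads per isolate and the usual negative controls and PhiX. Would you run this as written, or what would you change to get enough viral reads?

The obvious concern is host material, since LMH lysate contains abundant cellular RNA. Virions are too large to enter the Capto Core beads and pass through, while smaller contaminants are captured. Two passes will cost some virus and leave some host nucleic acid, but these are cultured isolates, and the subsequent amplification needs little template.

Extraction, reverse transcription and single-primer amplification could leave uneven segment coverage and residual chicken sequence. That would matter if this material were sequenced directly. Here it is only the template for a specific PCR, followed by excision of a 400-base band. Host products are overwhelmingly left behind, so nearly everything indexed should be sigma C. Further depletion would improve a viral fraction that is already close to its ceiling.

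Sigma C is variable enough for primer mismatch to be a serious objection in an untested collection, but these primers have been validated on these isolates' cDNA. Amplification could also favour one member of a mixture, but the isolates are plaque-purified and the claim is only a cluster assignment. Scattered polymerase errors will not move a consensus between clusters.

On the instrument, paired 250-base reads overlap by about 100 bases and cover the whole product. Even if filtering discarded half of the 30,000 pairs, depth would exceed the need many times over. PhiX addresses the low base diversity of amplicons, the negative controls address contamination, and a trace of index misassignment cannot overturn the dominant sequence. The upstream enrichment is probably more than this task requires, but it produces the cDNA on which the primers are known to work.

Run it as written. The specific PCR and band excision should make the libraries almost entirely viral, and I am highly confident that the planned depth is ample to assign all 24 isolates.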